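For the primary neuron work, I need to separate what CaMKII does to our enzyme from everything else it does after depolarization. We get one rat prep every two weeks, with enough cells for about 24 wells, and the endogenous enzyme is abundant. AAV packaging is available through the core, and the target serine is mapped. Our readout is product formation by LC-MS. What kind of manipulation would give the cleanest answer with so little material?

I'd replace the endogenous enzyme with a version that CaMKII can't phosphorylate, leaving the kinase's other work intact. Use one AAV carrying an shRNA plus a synapsin-driven, shRNA-resistant cDNA, either wild type or mutated at the serine. If that exceeds about 4.7 kb, use two viruses.

Before packaging, make both alanine and glutamine versions and check their basal activity in a cell line, at matched expression and with the empty-vector signal subtracted. Alanine can itself damage an enzyme, and glutamine, which stays polar, may be tolerated where alanine isn't. That depends on the site, so package whichever is closest to wild type at rest. If both are impaired, try cysteine or alter the upstream arginine in the CaMKII motif.

Spend the first prep titrating roughly 10,000 to 100,000 genomes per cell, infecting around day 4 and assaying around day 14. Aim for at least 80 to 90% knockdown and near-endogenous replacement.

Then run wild type, mutant and knockdown alone, each resting or depolarized, in quadruplicate. Try 50 mM KCl for two to five minutes, after quieting the cultures with TTX. A labeled precursor, if available, separates new product from the existing pool, and the pellet left after methanol extraction can supply your blot. Compare absolute activities and stimulation ratios across three or four preps, treating each prep as one replicate.

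If knockdown is poor, try CRISPR with guide-resistant replacements. Use one later prep to confirm that a CaMKII inhibitor such as tatCN21 blocks site phosphorylation and the wild-type rise, without further affecting the mutant.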